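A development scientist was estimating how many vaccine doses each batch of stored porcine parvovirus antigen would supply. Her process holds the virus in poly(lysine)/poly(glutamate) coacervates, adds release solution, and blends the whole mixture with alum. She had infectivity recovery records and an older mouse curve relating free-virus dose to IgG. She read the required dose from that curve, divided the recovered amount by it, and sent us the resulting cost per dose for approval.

The whole mixture goes onto the alum, so both polypeptides end up in every dose. Her curve describes virus without them. Recovered virus should be expected to raise less IgG, even when unheated and completely infectious, possibly because the polymers obscure epitopes or compete for adsorption. Her doses per batch are therefore probably too high and her cost too low. No credit for polycation adjuvant activity belongs in the budget.

We asked her to rebuild the estimate from a pilot. She should immunize with unheated recovered and free virus at several matched antigen doses, holding alum constant and including free virus in release solution. After titrating IgG against native antigen, she should find a recovered dose whose geometric mean titer ratio to the free-virus reference dose has a lower confidence bound above a preset margin. Doses per batch then equal recovered antigen divided by that dose.

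Existing evidence is too sparse to provide a correction factor, and extra antigen may not close the gap. The costing stays provisional until confirmed in pigs.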